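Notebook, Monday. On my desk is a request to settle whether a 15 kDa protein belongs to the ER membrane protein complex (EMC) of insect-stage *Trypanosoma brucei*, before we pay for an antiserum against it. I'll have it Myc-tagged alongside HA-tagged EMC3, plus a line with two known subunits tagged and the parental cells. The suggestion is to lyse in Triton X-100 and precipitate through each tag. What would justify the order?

I can't make success through both tags the condition. Real subunits of this EMC often come down in just one direction, so I could reject a member.

I'll start with native gels to see the intact complex, using crude membranes, 1.5% digitonin and a 4–12% gradient. Parental cells need a lane for each antibody, because anti-HA can give a convincing band by itself. Shared bands won't count.

Other labs' results aren't uniform, so my known pair goes first, with one extract split between the gel and both pull-downs. I'll need a no-bait control and a blot for an unrelated protein. If that pair co-migrates yet precipitates one way, one direction is enough. If it works both ways and my candidate doesn't, I'll deplete a known subunit and look for the candidate's native band disappearing while its protein remains.

If the candidate has no native band, I'll work down through lower detergent concentrations before touching the tag. I'll order the antiserum on repeatable co-migration with EMC3 plus a specific pull-down either way.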